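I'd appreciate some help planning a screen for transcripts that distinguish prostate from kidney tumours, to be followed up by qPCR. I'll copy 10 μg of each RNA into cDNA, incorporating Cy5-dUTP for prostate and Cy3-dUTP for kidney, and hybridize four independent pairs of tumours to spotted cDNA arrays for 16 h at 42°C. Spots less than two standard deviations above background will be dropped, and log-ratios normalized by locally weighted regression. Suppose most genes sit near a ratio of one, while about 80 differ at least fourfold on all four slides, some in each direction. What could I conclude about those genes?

Let's start with whether anything saturates. If this is total RNA, 10 μg contains roughly 200 ng of mRNA, or a few times 10^11 molecules. A transcript at one part in 10,000 supplies a few times 10^7 copies, against roughly 10^8 to 10^9 probe molecules per spot. Only a fraction will reach the spot in 16 hours, but both colours arrive at similar rates, so we keep their ratio. Scanner saturation would generally compress differences.

Now we put dye bias beside the effect. Prostate always gets Cy5, so any sequence-specific preference will repeat on all four slides, and the regression only removes trends with intensity. Such bias could run in either direction, so neither the agreement nor the two-way split excludes it. However, residual bias is typically tens of percent, occasionally approaching twofold, while we need fourfold in every pair. Even a 1.5-fold bias leaves a real difference of about 2.7-fold. Prostate and kidney are also different enough that 80 large differences are entirely plausible. A few artefacts could get through, especially where one channel is near background, but they are unlikely to explain the list.

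We can therefore conclude that most of these genes really differ between the prostate and kidney samples in the direction shown, with approximate fold changes. They may reflect tissue of origin or cell composition as well as cancer biology. Go ahead with qPCR, which will expose the occasional dye artefact. Reversing the dyes in two pairs is a cheap refinement, but this conclusion does not depend on it.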